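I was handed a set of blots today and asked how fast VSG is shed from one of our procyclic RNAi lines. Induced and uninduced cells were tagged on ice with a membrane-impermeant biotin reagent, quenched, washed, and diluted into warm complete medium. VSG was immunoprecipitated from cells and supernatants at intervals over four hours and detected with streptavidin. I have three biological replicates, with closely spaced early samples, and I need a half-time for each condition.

My first question is whether I can trust the zero lane. With a [35S]Met/Cys pulse, some VSG-expressing procyclic RNAi lines keep building label into new protein for up to 30 minutes after dilution. That offsets the loss I am trying to measure, and I would want cycloheximide in the chase unless a pilot had ruled it out.

Here, though, the tag was attached chemically to protein already on the surface, and the reagent was quenched and removed. VSG translated afterward carries no tag, so streptavidin will not detect it. Ongoing synthesis cannot top up my signal, and I have no reason to request a repeat with translation blocked.

I will normalize the full-length band to time zero and keep all the early points. If the decline is exponential, I will fit F(t) = exp(−kt) and report ln(2)/k with a confidence interval. I will also check that the fragment builds up in the supernatant. My summary should call this a half-time for surface shedding, since the tagged molecules had already completed their transport.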